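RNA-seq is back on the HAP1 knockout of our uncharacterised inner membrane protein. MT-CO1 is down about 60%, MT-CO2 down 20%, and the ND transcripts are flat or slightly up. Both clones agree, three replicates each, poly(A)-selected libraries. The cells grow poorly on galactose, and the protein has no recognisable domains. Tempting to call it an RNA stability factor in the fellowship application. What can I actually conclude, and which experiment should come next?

You can conclude that the knockout lowers polyadenylated MT-CO1 RNA and probably impairs oxidative phosphorylation. Preserved ND transcripts argue against mtDNA depletion or a general transcription defect. However, poly(A) selection confounds abundance with tail length, and faulty processing or translation could also lower MT-CO1.

Run a northern on total RNA next, probing MT-CO1, MT-CO2 and MT-ND1 against 18S, ideally including a rescued clone. This checks both abundance and precursor accumulation. If the loss disappears, examine the poly(A) tails. If it holds, measure decay over about eight hours after blocking transcription with IMT1B. Even faster decay could be secondary to poor translation. MT-CO1 RNA can fall when its translation is blocked, but can also hold steady or rise, so check synthesis directly by 35S labelling. A fall in COX1 synthesis well beyond the RNA loss would suggest a translation defect.

For the fellowship, I'd write "a candidate regulator of MT-CO1 expression" and make stability versus translation an aim.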